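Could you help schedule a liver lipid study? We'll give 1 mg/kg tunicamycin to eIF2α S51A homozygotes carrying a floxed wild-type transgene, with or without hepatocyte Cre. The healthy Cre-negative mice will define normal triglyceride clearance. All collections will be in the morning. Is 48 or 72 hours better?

Both times assume that animals judged at rest will be normal under load. Resting observations say little about a capacity that hasn't been called upon. Certain gut T cells seem unable to make interferon-γ until primed with the cytokine IL-23.

Here tunicamycin makes the call, and may expose a deficit, so your "normal clearance" could describe failing livers. Rescued homozygotes can die within about 60 hours at this dose, probably from too little wild-type protein: ninefold total mRNA can yield just 1.4-fold protein.

Treat them as possible partial loss-of-function mutants, and define normal with Cre-negative heterozygous littermates carrying the transgene. Pilot both genotypes, with and without Cre, under humane endpoints, and start with collection by 24 hours. Either later time requires piloting a lower dose.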